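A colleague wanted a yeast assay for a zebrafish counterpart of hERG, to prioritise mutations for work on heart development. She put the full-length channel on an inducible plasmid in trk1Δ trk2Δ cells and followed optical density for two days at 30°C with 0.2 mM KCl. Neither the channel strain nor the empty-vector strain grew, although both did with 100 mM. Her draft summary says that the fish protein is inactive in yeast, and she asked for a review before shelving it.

Growth reveals a channel only at potassium concentrations where the host cannot manage alone and the channel supplies enough to make up the shortfall. For a channel opened by depolarisation, that range can lie close to the host's own threshold. The likely, though untested, reason is that the yeast membrane potential, estimated near −200 mV, keeps it mostly shut. Human hERG rescues at about 5–10 mM KCl and fails at 1 mM or less. Her flat curves at 0.2 mM therefore cannot establish inactivity.

She should raise the potassium as follows.

1. Prepare the actual inducing medium, buffered to pH 6.0 without potassium, with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Keep the base constant, since ammonium, pH and contaminating potassium affect the threshold.
2. Pregrow the unmutated channel and vector strains with 100 mM KCl. Wash thoroughly and inoculate replicate wells at OD 0.05.
3. Record for four to five days at room temperature, verifying rescue before returning to 30°C.
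4. Fit the slope of ln(blank-corrected OD) against time, and subtract the vector's rate from the channel's at each concentration.
5. Select the largest reproducible difference at which vector remains nearly flat. This is the decisive step, and it should place selection just below where vector begins growing. If both strains stay flat, go higher, and if both grow, go lower.
6. Test mutations there against both controls, adding a known inactive allele. Check for similar growth at 100 mM, where a defect suggests toxicity or an unhealthy culture.

The human window rests on limited evidence from codon-optimised, high-copy constructs, and laboratories do not all agree. The fish channel may behave differently, so her own titration must decide. If no concentration separates the controls, she can report that she detected no rescue under these conditions.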